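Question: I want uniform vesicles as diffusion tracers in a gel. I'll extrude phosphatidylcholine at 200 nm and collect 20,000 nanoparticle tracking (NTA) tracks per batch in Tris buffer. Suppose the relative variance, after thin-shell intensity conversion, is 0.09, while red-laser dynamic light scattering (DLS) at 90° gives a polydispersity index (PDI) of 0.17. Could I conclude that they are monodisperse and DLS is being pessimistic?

Best answer: People will ask whether you sampled enough particles, but 20,000 tracks is ample. What matters more is that your smaller number has passed through a size-dependent filter. Anything viewed through a filter that favours mid-range values tends to look less variable. The shell weighting probably behaves this way, favouring about 225 nm and all but erasing 350 nm. Converted values typically land 40% under PDI, so your pair would be unremarkable for a polydisperse batch. You might then blame the gel for variation that belongs to the tracers.

So no, and the value to compare with PDI is the native, number-weighted one. Refit by iterative maximum likelihood, starting uniform and stopping when chi-squared changes by less than 1%. Check the mean against the cumulant diameter, allowing it to be about 20% lower, and calculate variance over squared mean. At a PDI of 0.17, expect roughly 0.12–0.22. If you get that, report both widths and call the batch polydisperse.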